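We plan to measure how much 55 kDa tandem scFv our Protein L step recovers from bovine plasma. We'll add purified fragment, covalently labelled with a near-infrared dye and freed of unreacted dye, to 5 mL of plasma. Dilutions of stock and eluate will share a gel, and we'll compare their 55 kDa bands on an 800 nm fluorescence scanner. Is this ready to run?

Leftover dye labelling plasma proteins is the obvious worry, but you will have removed it. The plan also resembles a riskier one, in which everything at one size is credited to the product. Protein L can recover bovine IgG, albumin–product complexes and roughly 50 kDa kappa chains, and the last can inflate a stained band or absorbance peak.

To inflate a measurement, however, a neighbour must contribute signal. Only your fragment carries dye, so bovine chains add nothing to this band. You need no Protein G step to subtract IgG.

Go ahead. Scan within the linear range, correct for volumes and dilutions, and divide the labelled fragment recovered by the amount added.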